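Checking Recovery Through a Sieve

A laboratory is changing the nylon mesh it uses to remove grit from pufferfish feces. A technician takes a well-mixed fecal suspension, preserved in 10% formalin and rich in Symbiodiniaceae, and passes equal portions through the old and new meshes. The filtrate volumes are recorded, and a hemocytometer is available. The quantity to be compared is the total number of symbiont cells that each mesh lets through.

The customary approach is to count unstained cells by shape, which cannot distinguish living cells from intact dead ones. That matters when the question is how many were alive at fixation, and trypan blue staining, checked against fixed controls, is then appropriate. Here the quantity is total recovery, so a dead cell counts as much as any other. Proceed with ordinary unstained counts. Load replicate chambers, count the recognizable symbionts, multiply each mean concentration by its filtrate volume and any counting dilution, and compare the totals for the two meshes.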